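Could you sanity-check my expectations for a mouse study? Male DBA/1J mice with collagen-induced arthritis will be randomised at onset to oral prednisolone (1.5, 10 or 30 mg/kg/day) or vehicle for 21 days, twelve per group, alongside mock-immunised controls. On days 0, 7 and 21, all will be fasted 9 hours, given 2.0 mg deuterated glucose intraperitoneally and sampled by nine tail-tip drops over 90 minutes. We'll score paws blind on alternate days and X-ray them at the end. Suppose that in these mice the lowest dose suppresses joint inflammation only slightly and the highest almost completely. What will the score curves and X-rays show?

Paw scores respond to redness and swelling, whereas X-rays record accumulated changes in mineralised tissue. Scores can therefore improve within days, while the final films reflect how much destructive inflammation occurred over the three weeks.

The glucose tests could affect both, because fasting, handling and bleeding raise endogenous corticosterone, which is anti-inflammatory. To hide the drug effect, however, they would have to suppress arthritis substantially in the vehicle group. Three short episodes, shared by all groups and beginning only after disease onset, are unlikely to rival daily prednisolone. The 2 mg of glucose is a small load, and the last test comes too late to alter erosions. At most, a small, transient dip in scores is expected. If prednisolone did nothing, all arthritic groups would still worsen together.

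Prednisolone can also thin bone, which could be mistaken for arthritic damage. Over 21 days, this should be modest on plain radiographs compared with the focal erosions and deformity of untreated disease. Scoring erosions and joint integrity separately from general bone density keeps the two apart.

The curves should start together at a low score and then separate by dose. Vehicle scores should climb for roughly one to two weeks before levelling off. The 1.5 mg/kg curve should run slightly below them, possibly too close to distinguish with twelve mice. The 10 mg/kg group should show substantial suppression, and the 30 mg/kg group should stay near its onset score or fall towards zero. Mock-immunised mice should remain at zero. X-rays should follow the same order, with clear erosion and joint destruction under vehicle and the lowest dose, less at 10 mg/kg, and nearly normal joints at 30 mg/kg, apart from occasional early lesions.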